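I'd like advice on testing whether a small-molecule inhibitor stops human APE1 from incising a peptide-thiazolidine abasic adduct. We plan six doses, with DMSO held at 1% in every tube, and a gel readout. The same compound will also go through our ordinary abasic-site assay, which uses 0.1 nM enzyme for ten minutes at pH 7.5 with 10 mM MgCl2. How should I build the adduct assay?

Solvent effects are the usual concern, but constant DMSO keeps them from masquerading as a dose response. I would think harder about extending an established assay to a chemically altered material. An alteration can move the optimum, leaving the old settings to understate what the new material can do. Chromatin mapping has this difficulty: fixed nuclei give better promoter signal in a hotter reaction than the one that suits fresh nuclei.

Your adduct is the altered material, and the old setting is your buffer. In it, even micromolar APE1 barely cuts the adduct. You would have almost no activity to inhibit, and might credit the compound for uncut DNA or decide that the enzyme never handles this lesion.

Use nucleotide incision conditions, which are known to work for this adduct. Make 30 mM HEPES at pH 6.8 with 0.1 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA, allowing for any EDTA carried in. Titrate APE1 with solvent alone at 30°C, sampling over 40 minutes. Expect saturation around 10–20 nM and a half-life near 17 minutes, and choose a concentration below that plateau so that spare enzyme cannot mask inhibition. Measure loss of the adduct band against an enzyme-free control. Before adding the compound, confirm with a 3′ label that the cut fragment retains the peptide and runs more slowly than the ordinary abasic product.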